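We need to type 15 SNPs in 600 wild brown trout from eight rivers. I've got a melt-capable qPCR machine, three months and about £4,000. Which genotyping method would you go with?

I'd use KASP, and get an outsourcing quote first. You need 9,000 genotypes, or about 10,000 with controls and repeats, which leaves at most 40p each before extraction. A service may fit that, but confirm assay design charges, VAT and turnaround.

1. Send at least 50 bases either side of each SNP, with neighbouring variants marked and a few spare SNPs if possible. Check specificity against the brown trout genome, because salmonid duplicates often spoil assays.

2. Pilot on about 48 fish covering all eight rivers in the first month, and replace assays that cluster poorly.

3. Type the rest in month two with 5% blind duplicates, keeping the last month and about 15% of the money for repeats.

Running KASP yourself is attractive if your machine takes 384 wells and reads FAM and HEX. That means roughly 30 plates at 5 µl and about 10 ng DNA per well. With 96 wells it is over 100 plates at twice the volume.

I'd choose high-resolution melting of 50 to 80 bp products only if those quotes are too high. Primers are cheap, but unknown variants in wild fish complicate scoring, and A/T or C/G homozygotes separate poorly. If the panel may grow to 50 or more SNPs, price amplicon sequencing such as GT-seq instead.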